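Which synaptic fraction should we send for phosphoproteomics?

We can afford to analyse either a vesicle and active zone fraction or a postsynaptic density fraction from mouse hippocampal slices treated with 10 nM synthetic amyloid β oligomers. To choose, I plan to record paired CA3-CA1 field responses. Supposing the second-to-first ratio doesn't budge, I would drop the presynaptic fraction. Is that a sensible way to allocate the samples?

Image release before you drop the presynaptic fraction. In this preparation, low oligomer doses can increase release while the standard paired-pulse ratio stays put. The ratio depends on AMPA receptors, which can desensitize or saturate, so your rule could discard the very compartment you want.

1. Keep 300 µm slices at 35°C in ACSF containing 2 mM calcium and 1 mM magnesium. Include 10 µM NBQX and 50 µM APV, and match the oligomer or vehicle exposure to your proteomics samples.
2. Add 20 µM FM1-43 three minutes before delivering 1,200 stimuli at 10 Hz, and leave it on for two minutes afterwards.
3. Rinse in 0.2 mM ADVASEP-7 for 15–20 minutes.
4. Unload at one fixed rate, starting with 5 or 10 Hz, and capture an image every 15 seconds.
5. Compare fluorescence half-lives. Faster loss means more release.

Use separate slices, without the receptor blockers, for supporting recordings:

1. Measure the ratio before and 10 minutes after adding 100 µM cyclothiazide, alongside time-matched solvent controls. This check matters because labs disagree: the drug can raise control ratios, lower them or do nothing.
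2. With cyclothiazide in both groups, collect at least 10 stable minutes at 0.067 Hz, with pulses 50 ms apart.
3. Add 10 nM oligomers or vehicle and remeasure at 30 minutes, dividing the second slope by the first. Run slices without cyclothiazide on the same schedule to track drift.
4. If cyclothiazide raises the control ratio, test whether oligomers blunt that rise. Otherwise, leave masking by desensitization out of your interpretation. It is an unreplicated explanation, and the imaging does not depend on it.

At your dose, faster unloading is the likelier change. If the half-life differs from vehicle in either direction, send the vesicle and active zone fraction, even with a flat ratio.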